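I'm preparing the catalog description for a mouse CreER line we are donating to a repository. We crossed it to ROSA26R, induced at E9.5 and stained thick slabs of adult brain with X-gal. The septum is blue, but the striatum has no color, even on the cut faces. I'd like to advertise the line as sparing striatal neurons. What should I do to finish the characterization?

Your word "sparing" rests on one reporter staying blank, which can happen despite descendants being present. First verify Cre efficiency and try neighboring induction days, because ROSA26R labels most adult forebrain neurons, striatal projection neurons included, when suitably driven.

Then compare against Tau-lox-STOP-lox-mGFP-IRES-nLacZ, a neuronal reporter that omits progenitors, with matching dosing, age and levels. Label unique to Tau suggests missed neurons. Experience varies among labs, so check your line: qualitative observations suggest unexplained ROSA26R gaps in Fgf8-CreER and Fgf17-CreER lineages, even prenatally. Meanwhile, write "no striatal contribution detected with ROSA26R after E9.5 induction."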